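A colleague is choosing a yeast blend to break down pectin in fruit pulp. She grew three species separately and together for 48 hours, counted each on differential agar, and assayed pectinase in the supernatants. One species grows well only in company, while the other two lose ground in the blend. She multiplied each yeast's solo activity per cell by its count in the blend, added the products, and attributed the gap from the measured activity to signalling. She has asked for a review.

The signalling claim is premature, because the calculation assumes that pectinase accumulates in proportion to cell number. If it levels off, she has overestimated the rescued yeast, perhaps severalfold, and underestimated the two that declined. Either error can look like an interaction. I recommend the following.

1. Express activity as a rate, since fractions of pectin degraded do not add. Pool monoculture supernatants and confirm that their rates add after allowing for dilution. Different pectinases can act synergistically, and if these do, or destroy one another, this analysis does not apply.

2. Grow each yeast alone to several final densities covering its solo and blend counts, always with the same starting pectin and a 48-hour harvest. This is the essential missing experiment, and it must include both vigorous species.

3. Boost the dependent yeast with graded doses of partners' spent medium, starting around 1:40 to 1:10. First remove pectinase by ultrafiltration, using a cutoff well below the enzyme's size, and verify that the filtrate is inactive. Both donors' media should give one curve. Otherwise, density alone does not set output.

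4. Fit each yeast's rate to V(n) = un/(K + n), where n is final density, u is the plateau and K is the half-saturation density. Compare this with a proportional fit. Her original scaling holds if the densities lie well below K.

5. Sum the curves at the blend counts to get P, and at the solo counts to get S. Check S against the plain sum of measured monoculture rates. Keep that sum as a benchmark, since it may predict equally well.

6. For observed activity O, report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. Show both, because they can partly cancel.

Support for this approach comes from a few starch-degrading bacteria, so her own curves must establish whether these yeasts saturate. Even then, the remainder includes calibration error and cannot prove signalling.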